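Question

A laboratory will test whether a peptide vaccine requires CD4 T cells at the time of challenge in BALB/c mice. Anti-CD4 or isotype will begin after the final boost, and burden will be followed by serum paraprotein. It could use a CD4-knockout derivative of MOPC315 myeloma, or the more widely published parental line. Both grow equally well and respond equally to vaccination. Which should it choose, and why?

Model answer

The design defines the removed population by one antigen while introducing cells outside those for which that definition was made. Lineages share markers, so effects on a second population can be mistaken for properties of the first. In brain cell sorting, accepting everything positive for an astrocyte marker similarly adds neuronal and vascular RNA to the "astrocyte" profile, possibly through adhering membrane.

The second population here would be parental MOPC315, which is described as CD4-positive. Anti-CD4 can reduce its growth by an unknown amount, probably by binding it. Lower paraprotein would offset the rise from lost immunity, understating the T cells' contribution.

Choose the knockout, since a depleting antibody can act on any tumor bearing its target. First stain both lines with the depleting clone, from culture and from untreated mice, with splenocytes as a positive control. If the parent is positive, avoid exposing it, because subtracting unvaccinated controls cannot reliably correct for direct killing. Confirm that the antibody leaves the knockout's growth unchanged in hosts lacking T cells, then cross vaccine or control with depletion or isotype.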